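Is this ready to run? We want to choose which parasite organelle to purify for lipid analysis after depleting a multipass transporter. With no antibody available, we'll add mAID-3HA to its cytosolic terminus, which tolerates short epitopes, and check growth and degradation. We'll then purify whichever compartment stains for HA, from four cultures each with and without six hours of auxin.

Your choice of material rests on one engineered version behaving like the original. Added bulk or charge can alter what a molecule interacts with, and acceptance of one addition doesn't vouch for another. The ring-forming enzyme ProcM, for instance, can modify a peptide bearing an HA tag yet fail on its FLAG-tagged counterpart, possibly because of charge.

For you, the discriminating machinery would be the secretory pathway. If it handles the degron fusion differently, you could purify Golgi and discard the membrane where the transporter works. The evidence is from a single transporter, but mAID-3HA can put most of the protein in the wrong place even where short epitopes are harmless. Growth can stay normal, presumably because enough still arrives, and auxin still clears the signal, so both your checks would pass.

Hold the purification until you have a second knock-in carrying only 3HA, made with the same parent, guide, arms and linker. Choose the organelle from that line, and image untreated degron cells alongside it with endoplasmic reticulum and Golgi markers. A misplaced fusion remains usable for depletion if it passes your checks and a degron-free copy rescues it. Add auxin-treated parental cells to the lipid analysis too, because the degron line's lipids may differ before depletion starts.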